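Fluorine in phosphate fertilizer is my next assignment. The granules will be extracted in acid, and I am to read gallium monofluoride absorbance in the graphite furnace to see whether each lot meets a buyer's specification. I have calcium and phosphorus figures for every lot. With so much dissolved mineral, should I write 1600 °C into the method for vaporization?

Those minerals are actually my reason to stay near 1300 °C. Phosphate at 400 mg/L phosphorus makes a simple 0.1 mg/L fluoride solution read about half again too high at 1600 °C, compared with a fifth too high at 1300 °C. Calcium by itself, at 200 mg/L, pulls it down about a fifth at the hotter setting and hardly at all at the cooler. Nor would the heat reward me with more signal.

I can't assume those sizes hold for fertilizer. I'll use the lot figures to spike fluoride solutions with calcium and phosphate individually, since a mixture might look fine through cancellation. Then I'll compare replicate recoveries at the two temperatures, matching each standard in acidity and temperature.

For the extracts, dilution toward 0.1 mg/L fluoride plus standard addition will deal with residual sensitivity shifts. Neither changes the sample's own phosphate-to-fluoride ratio or subtracts an overlap, so I need to look over the spectra around 211.248 nm too. The draft method will say 1300 °C.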